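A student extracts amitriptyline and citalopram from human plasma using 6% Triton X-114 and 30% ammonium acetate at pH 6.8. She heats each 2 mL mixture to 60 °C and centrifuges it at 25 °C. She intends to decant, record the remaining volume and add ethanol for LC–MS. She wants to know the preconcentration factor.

**What could decanting leave behind?**

It could leave salty water under the extract, because this much ammonium acetate can place the surfactant between two aqueous layers. She should check her tubes first.

**What should she do if she sees three layers?**

She should decant the upper one, then slowly empty the lowest with a microsyringe before measuring the extract or adding ethanol.

**How does this affect her answer?**

The theoretical whole-mixture factor before dilution is 2 mL divided by the extract volume. Counting an equal volume of trapped water would halve it.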